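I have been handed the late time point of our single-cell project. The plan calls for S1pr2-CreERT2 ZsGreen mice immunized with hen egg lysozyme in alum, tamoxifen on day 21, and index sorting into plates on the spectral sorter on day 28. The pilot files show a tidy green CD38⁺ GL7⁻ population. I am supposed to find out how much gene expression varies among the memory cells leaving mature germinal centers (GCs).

I first need to know where each cell came from. Day 21 sounds safe, but activated B cells are still being labeled then and becoming memory outside GCs. They could fill half my wells, and I would mistake their differences for diversity among GC products. A spectral instrument cannot reveal origin from ZsGreen alone.

Could I filter afterward? Requiring switching would cost me over half the real GC progeny, and requiring lysozyme binding might concentrate the others.

So I need Vav-tTA and Col1a1-tetO-H2B-mCherry in these mice to track divisions. I will inject 2 mg doxycycline intraperitoneally on day 18 and supply 1 g/L in 5% sucrose water until day 24, keeping the other dates. I will record mCherry for every well. Cells as bright as that mouse's follicular cells count as GC-independent, and those as faint as its GC cells count as probably GC-derived, since division is only a proxy.

Findings elsewhere are mixed, so I will check my first plates. Bright cells should be almost all unswitched, and faint cells should have more mutated receptors.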